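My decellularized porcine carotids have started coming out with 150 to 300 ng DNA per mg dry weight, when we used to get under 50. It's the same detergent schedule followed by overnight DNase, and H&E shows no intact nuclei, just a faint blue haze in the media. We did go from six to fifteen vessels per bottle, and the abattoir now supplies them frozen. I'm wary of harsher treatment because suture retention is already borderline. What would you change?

I'd go back to six vessels per bottle, or scale every solution and wash up 2.5-fold with room to mix. Crowding is the likeliest cause. The blue haze suggests that the cells are lysing but their DNA is staying in the wall, so you need better digestion and washout, and harsher detergent shouldn't be necessary.

The next suspect is the DNase step, since crowding also increases detergent carryover, and residual SDS in particular inactivates the enzyme. Add three or four long washes beforehand. Then use fresh DNase I, starting around 50 to 100 Kunitz units/mL, in Tris at pH 7.5 with 5 mM magnesium chloride, 1 mM calcium chloride and no EDTA. Rock gently at 37°C, replace it once midway, and wash for 24 to 48 hours afterward. Flush each lumen at every change, because collapsed vessels see little fresh solution.

Freezing is less likely to be responsible, as it usually helps lysis, but slow freezing or refreezing could be hurting your suture retention. Ask how they are handled, and thaw, separate and trim them fully before starting.

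To tell these apart in one run, split a frozen lot into six per bottle, fifteen per bottle, and fifteen with the extra washes and fresh enzyme, adding six fresh vessels if you can get them. Measure DNA and suture retention from each group. If only the fresh ones pass, it's the supply, and if all fail, test your DNase on purified DNA.

If levels stay above 50 ng/mg, perfuse the solutions through the lumen or add a second nuclease cycle, which may also rescue your existing batches.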